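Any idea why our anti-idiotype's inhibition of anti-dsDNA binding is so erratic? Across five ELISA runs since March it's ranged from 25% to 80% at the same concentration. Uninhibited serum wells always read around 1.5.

My best bet is that 1.5 sits on the serum's binding plateau, where OD looks steady while the antibody excess varies. Developing to a target color would also hide variation. Titrate the serum, use a dilution giving 50 to 70% of maximum, and fix the development time.

If you've switched patients or bleeds, suspect that first, since the idiotype's share of anti-dsDNA varies. A decline since March suggests deteriorating anti-idiotype, while random scatter suggests inconsistent preincubation.

On one plate, run full inhibition curves with current and fresh anti-idiotype against two dilutions of one serum, preincubated overnight at 4 °C. Include an isotype control and DNA-free wells to subtract background.

Then freeze single-use aliquots and compare IC50s. If it still wanders, try purified IgG to reduce serum interference.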